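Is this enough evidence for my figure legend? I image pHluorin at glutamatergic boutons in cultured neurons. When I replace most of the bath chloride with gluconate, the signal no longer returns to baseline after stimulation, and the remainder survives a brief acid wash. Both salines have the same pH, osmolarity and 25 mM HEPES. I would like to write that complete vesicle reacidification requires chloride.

In low chloride, a recycled vesicle's final pH becomes sensitive to the buffer it trapped, so matching HEPES is an insufficient control. Your acid wash only shows that the signal is internal.

Record in chloride, gluconate and non-buffering methanesulfonate, each with 5 and 25 mM HEPES. Compare plateaus, and time acidification from the decay of acid-protected fluorescence immediately after stimulation. If less HEPES or methanesulfonate restores full recovery while acidification stays slow, write that chloride speeds acidification and the plateau depends on buffering. Evidence for this pattern is limited, so let those controls decide your legend.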